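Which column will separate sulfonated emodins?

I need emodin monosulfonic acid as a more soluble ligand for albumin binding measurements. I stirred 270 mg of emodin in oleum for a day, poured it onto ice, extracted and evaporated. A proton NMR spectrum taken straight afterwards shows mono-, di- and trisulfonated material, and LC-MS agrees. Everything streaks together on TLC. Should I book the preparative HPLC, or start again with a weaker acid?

Best answer: You probably need neither. Stir the whole crude in acetonitrile/hexane at room temperature for about three hours before purifying it.

Sulfonation is reversible, and your spectrum caught a mixture that was still changing. Away from excess sulfur trioxide, di- and trisulfonated emodin shed their extra groups, presumably by acid-catalyzed hydrolysis. You might expect only the most labile group to leave, stranding a disulfonic acid, but essentially everything ends up as one monosulfonic acid. Separating now would discard material that is about to become product.

Here is the full procedure.

1. Sulfonate as before, using about 8 mL of oleum for your 1 mmol, for 24 hours at room temperature. Pour carefully onto ice, extract with ethyl acetate, dry and evaporate.
2. Take a proton spectrum at once with an internal standard, and note the time since the quench. For your existing batch, take a fresh one.
3. Start the acetonitrile/hexane stir. Do not neutralize or rigorously dry the crude first, since leftover acid and water may drive the change.
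4. At one and three hours, sample both liquid layers and any solid. Otherwise, a compound that has merely changed phase can seem to have reacted.
5. For each species, divide a resolved integral by its proton count, then divide by the sum of those values to get its mole fraction. Check that the monosulfonic acid grows against the standard. Returning emodin means the loss has gone too far.
6. When the polysulfonated signals are gone, run a silica column in 10:1 ethyl acetate/ethanol.
7. Confirm three aromatic protons and [M−H]⁻ at m/z 349.00, and locate the sulfonic acid group by two-dimensional NMR.

The evidence is limited to emodin, and the contributions of solvent, acid and water have not been separated, so let your spectra decide when to load the column.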